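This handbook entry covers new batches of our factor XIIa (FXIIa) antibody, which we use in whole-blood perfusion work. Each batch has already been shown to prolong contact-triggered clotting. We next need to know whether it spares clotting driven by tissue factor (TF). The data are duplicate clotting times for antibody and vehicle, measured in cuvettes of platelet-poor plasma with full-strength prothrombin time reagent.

TF-triggered fibrin formation can remain partly FXIIa-dependent when whole blood flows briefly over a modest TF coating at arterial shear. There, collagen plus TF belongs among the primary test surfaces. Reports differ between laboratories, so check with corn trypsin inhibitor (CTI) when setting up perfusions.

This batch test uses static plasma and a large excess of TF, which clots it in seconds without needing FXIIa. Treat it as an ordinary FXIIa-independent control.

1. Prepare antibody and vehicle samples from one plasma pool, so that factor levels match.
2. Include CTI at 40 µg/mL, which should leave the time unchanged and so confirm FXIIa independence.
3. Warm the samples to 37 °C before adding reagent, because temperature affects clotting speed.
4. Subtract the mean vehicle time from the mean antibody time. Pass the batch if the difference is within normal assay variation, as expected for selective inhibition.
5. Investigate any reproducible prolongation as contamination, a buffer effect or off-target activity, because FXIIa blockade does not explain it.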